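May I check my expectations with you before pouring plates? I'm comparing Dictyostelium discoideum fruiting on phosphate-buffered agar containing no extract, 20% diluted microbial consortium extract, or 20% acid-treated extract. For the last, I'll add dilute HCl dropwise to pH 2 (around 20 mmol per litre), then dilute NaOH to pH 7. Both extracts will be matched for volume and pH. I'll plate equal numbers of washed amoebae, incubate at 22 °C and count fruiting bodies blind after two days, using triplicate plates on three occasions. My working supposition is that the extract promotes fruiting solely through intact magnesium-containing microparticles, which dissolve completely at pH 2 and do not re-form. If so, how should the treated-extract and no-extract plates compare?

Let's follow the particles from the extract to the plate. At pH 2 they dissolve completely, releasing magnesium and whatever else they contained. Nothing is removed, so all of that material remains when we return to pH 7 and add the extract to agar. We might wonder about magnesium precipitating on neutralisation or on meeting phosphate, but our supposition is that the active particles do not re-form. Dissolved magnesium therefore reaches the cells, but it cannot supply an activity that belongs solely to intact particles.

Next we follow the reagents. Roughly 20 mM HCl, once neutralised, leaves roughly 20 mM NaCl in the extract. At 20% of the plate volume, that becomes about 4 mM, which matching volume and pH does not correct. Could it suppress fruiting and make the treated plates worse than the blank? We would expect to need several tens of millimolar salt or more for substantial inhibition. Dictyostelium develops readily in ordinary buffers containing more salt than this increment, so it is unlikely to matter.

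Finally, the rest of the extract also reaches the amoebae. Carried-over nutrients could delay starvation, but they would have to be rich enough after dilution to hold back development over two days, when fruiting normally takes about one. The untreated extract carries the same nutrients and, on our supposition, promotes fruiting, so we have little reason to expect such a block.

We should therefore expect the treated-extract plates to give about the same number of fruiting bodies as the no-extract plates, with the untreated extract giving more than either. That result would fit the particle supposition, although by itself it would establish only that the promoting activity is acid-sensitive.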